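A microscopist naturally assumes that the best-scoring alignment of two images is correct. But mutual information, a common score, rewards patterns that correspond without asking what they depict. A patch containing both tissue and empty glass can therefore defeat the true match.

Behavioural scientists can be similarly misled when timing learned blinks. Stray eyelid movements pass a low detection threshold and loom larger in mice that learn little, making their timing seem erratic. Both measurements absorb something their users never meant to measure.

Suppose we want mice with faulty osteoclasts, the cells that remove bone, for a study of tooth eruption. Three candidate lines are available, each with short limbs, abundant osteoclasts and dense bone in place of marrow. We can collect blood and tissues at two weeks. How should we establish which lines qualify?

These animals differ from normal in quantity as well as possible quality, and any body-wide total will blend the two. The customary blood test, for the collagen fragment CTX, can read far above normal when osteoclasts barely function. Their sheer number probably supplies the unwanted signal, as glass and twitches do, and a suitable line could be passed over.

Dividing by TRAcP 5b, an enzyme used to estimate osteoclast numbers, is unreliable because faulty cells may also secrete less of it. Instead, grow osteoclasts from every line and its normal littermates, using spleen because the marrow is gone. Take about six mice per genotype, culture their cells on bone slices, and choose lines by how little area each osteoclast excavates.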